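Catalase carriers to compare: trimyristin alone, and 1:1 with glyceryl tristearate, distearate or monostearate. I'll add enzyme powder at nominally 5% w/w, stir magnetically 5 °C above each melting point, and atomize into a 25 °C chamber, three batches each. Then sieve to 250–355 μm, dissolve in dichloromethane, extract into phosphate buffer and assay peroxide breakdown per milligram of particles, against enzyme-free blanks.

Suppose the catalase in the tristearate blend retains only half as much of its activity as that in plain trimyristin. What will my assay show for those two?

Your readout multiplies three things: enzyme loaded per milligram, the fraction still active, and the fraction recovered. The question is whether loading or recovery differs enough between these two carriers to distort a twofold loss.

Loading could vary if powder settles in the melt or distributes unevenly among droplet sizes. To hide the loss, though, the blend would need twice the loading of trimyristin. Spray congealing has no outer liquid phase for protein to escape into, both melts are stirred triglycerides of similar density and viscosity, and you take the same sieve cut. I would expect differences of roughly 10–20% at most, which would leave your ratio around 0.4–0.6.

The extraction is not inert either, since catalase can unfold and collect at a dichloromethane–water interface. That may reduce absolute activity appreciably, but it changes the ratio only if one carrier loses a different fraction. Neither of these triglycerides is much of a surfactant, so both samples should present much the same interface. The mono- and distearate blends deserve more care, because they can coat that interface and stabilise emulsions. Tristearin does dissolve less readily than trimyristin and could trap enzyme if left undissolved, but enough solvent to dissolve all the wax takes care of that.

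Heating will probably be harsher for the blend, at roughly 70–75 °C against about 60 °C for trimyristin. Any resulting damage is part of the real loss you are supposing, although you could not attribute it to lipid chemistry alone.

You should therefore see the tristearate blend give about half the blank-corrected peroxide breakdown rate per milligram of particles that plain trimyristin gives, using initial rates in the linear range. The assay should report that relative loss fairly, even if extraction lowers both absolute values.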